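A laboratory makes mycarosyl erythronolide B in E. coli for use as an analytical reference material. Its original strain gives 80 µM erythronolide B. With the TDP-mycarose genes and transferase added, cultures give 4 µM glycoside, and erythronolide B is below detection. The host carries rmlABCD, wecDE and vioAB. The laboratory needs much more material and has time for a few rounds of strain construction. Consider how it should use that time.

**1. Which observation should decide the plan?**

Total output fell from 80 to 4 µM when the sugar genes arrived. The missing aglycone peak invites work on the synthase alone, but shows only that the rings still being made get glycosylated. Confirm the fall in matched cultures, with separate calibration and extraction recovery checks for each compound. Then calculate, in molar units, R = (glycoside + remaining aglycone)/(aglycone without sugar genes). Here R = 4/80 = 0.05. A value so far below one puts sugar metabolism first, despite complete conversion.

**2. What should be built, and in what order?**

First inactivate rmlC, wecDE and vioAB. These pathways consume TDP-4-keto-6-deoxy-D-glucose, from which TDP-mycarose is made, and removing them is likely to matter most. Preserve rmlA and rmlB, which supply that precursor.

Second, test additional copies of the mycarose genes in the deletion host, such as a plasmid alongside an integrated operon. Cutting copy number to ease burden may instead lower titre while the drains remain.

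Third, tune an editing thioesterase and restore native docking domains if they were replaced. Each tends to give less than twofold, but these gains can stack with the others.

**3. How should success be measured, and how certain is it?**

Make the assay cover about 0.5 to 30 times the parent titre, here 2 to 120 µM, extending to 400 µM for combined changes. Run the usual dilution plus further tenfold and hundredfold dilutions. Compare each strain with its parent in biological triplicate, choose by absolute glycoside titre and recalculate R.

The value 1/R = 20 indicates available room and promises nothing. Gains of around tenfold are possible with desosamine, but the evidence is limited and the mechanism unsettled. Comparing the deletion strain with its parent will show whether mycarose benefits similarly.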